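Glance at an automated pollen count and you may pick the wrong grapevine as the most viable. The software counts stained spots as living grains, but some varieties carry stained blobs, probably expelled cytoplasm, which get counted too. Every slide repeats the error. When two things make a similar shape, replication cannot tell you which you have.

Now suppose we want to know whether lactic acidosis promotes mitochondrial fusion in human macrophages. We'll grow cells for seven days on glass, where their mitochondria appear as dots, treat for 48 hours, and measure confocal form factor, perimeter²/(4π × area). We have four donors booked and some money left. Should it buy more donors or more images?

Notice that we too are letting an outline identify an object, so anything with a similar outline joins the tally. Our true grain is a fused rod, and our stray blob is a bud. A circle scores 1. A rod three times as long as it is wide scores about 1.5, and so does a circle touching a small bud. Either purchase could make us surer of fusion that never happened.

Starting from dots, form factor can rise while mitochondria get smaller, probably because they bud during fission. We can't filter buds away like pollen blobs, since they belong to the process we're studying. So spend the money on electron microscopy at the same 48 hours. Measure the greatest diameter of 100–150 profiles per condition across our donors. Longer profiles with continuous tubules support elongation, and smaller ones support fragmentation.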